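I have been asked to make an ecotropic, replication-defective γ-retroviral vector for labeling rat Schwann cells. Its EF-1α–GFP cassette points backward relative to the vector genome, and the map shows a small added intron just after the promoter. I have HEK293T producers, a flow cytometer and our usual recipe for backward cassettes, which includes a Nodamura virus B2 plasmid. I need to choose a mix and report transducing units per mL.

My first job is to find out what that intron contains. Backward cassettes lose titer because their transcripts pair with the genome to form double-stranded RNA, and B2 suppresses the response. If the intron carries an antisense polyadenylation signal, the opposing transcript ends early and B2 has nothing to rescue. It can then lower titer, so I should depart from our recipe and leave it out.

I will confirm on the map that the intron is in the genome's orientation, 10–30 nucleotides after the inverted promoter's transcription start, with the signal trimmed so it cannot terminate the genome. Splicing will remove it before packaging, freeing GFP expression in the Schwann cells. I also want a backbone without splice sites flanking the packaging signal, since those could cause missplicing.

If that all holds, I will transfect only the transfer, packaging and envelope plasmids. The producers should be almost dark, and I must not mistake that for failed transfection.

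I will then dilute the supernatant onto counted rat cells and use wells that are under 20% positive:

TU/mL = positive fraction × cells seeded ÷ mL of supernatant.

Positive cells should be as bright as those given an insert-free vector, which would indicate efficient splicing.

The evidence against B2 is limited, and the idea that it binds the genome and hinders packaging is unproven. If anyone wants it back, I will make at least three paired preparations with and without it, balancing DNA with empty plasmid. Any other additive gets its own test.

Should titer stay low, competing splice sites are my first suspect. If we later switch to VSV-G, spliced progeny could also enter the producers and regenerate double-stranded RNA, so I would test the mix afresh.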